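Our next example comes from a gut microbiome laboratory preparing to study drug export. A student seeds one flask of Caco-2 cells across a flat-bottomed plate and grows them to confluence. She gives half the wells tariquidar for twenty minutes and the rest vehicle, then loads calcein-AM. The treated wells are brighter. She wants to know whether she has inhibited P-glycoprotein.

Check first whether the wells should differ in their ability to activate the dye. Hers came from one flask and were treated for only minutes, so they share their esterase supply. Their pumps also face the medium.

Trouble arises when comparing germ-free and colonized colonoids, where carboxylesterases can rise along with P-glycoprotein and exported dye stays in the lumen. There, brightness cannot even give you the direction.

Here she can proceed normally. She subtracts cell-free background and divides treated by vehicle fluorescence. A ratio reproducibly above one indicates that she inhibited the pump.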